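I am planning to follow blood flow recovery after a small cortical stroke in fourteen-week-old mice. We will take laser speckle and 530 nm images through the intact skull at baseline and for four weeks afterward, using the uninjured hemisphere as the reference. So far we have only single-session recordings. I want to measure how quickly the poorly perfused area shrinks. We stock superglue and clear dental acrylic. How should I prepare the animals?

Order Norland Optical Adhesive 61 (NOA61) and use it alone beneath glass. Superglue and acrylic set whether or not you have finished, and tend to retain bubbles and drying marks. These look black on flow maps, so they could pass for tissue that never reperfuses or spoil your reference region. NOA61 lets you fix flaws before ultraviolet light hardens it.

Do not clear the bone chemically. Urea/detergent windows usually cloud over the very weeks you want to follow, and EDTA offers no measurable improvement in visible vessels.

1. Under approved anesthesia and analgesia, clean and dry the skull. Attach a plate encircling both hemispheres, keeping glue out of view.
2. Allow about ten minutes, so the adhesives cannot mix.
3. Put a small drop of NOA61 in the middle. Flooding the well makes it climb the rim and lie unevenly.
4. Clear any bubbles and lay down a coverslip about 10 mm wide and 0.15 mm thick.
5. Feed more adhesive through the edge gaps, keeping the upper face clean.
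6. Search the whole field under magnification and remove all trapped air. This step matters most.
7. Cover the eyes and cure until solid. Try two to five minutes at 310–330 nm on a spare drop first, and limit exposure because curing releases heat.
8. Cap the glass before cementing around the plate, and between sessions.

Support for this method is thin, extends to only four weeks, and differs among labs, so try it in uninjured mice first. Image on surgery day and weekly. Calculate flow as 1/K², where K is local standard deviation divided by mean intensity, and divide black artifact area by window area. Separately, mask the rim and artifacts at 530 nm, apply Otsu thresholding, and track the percentage of vessel pixels. Mild haze may appear after two weeks. Drop obscured pixels and their mirror partners from side-to-side comparisons.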